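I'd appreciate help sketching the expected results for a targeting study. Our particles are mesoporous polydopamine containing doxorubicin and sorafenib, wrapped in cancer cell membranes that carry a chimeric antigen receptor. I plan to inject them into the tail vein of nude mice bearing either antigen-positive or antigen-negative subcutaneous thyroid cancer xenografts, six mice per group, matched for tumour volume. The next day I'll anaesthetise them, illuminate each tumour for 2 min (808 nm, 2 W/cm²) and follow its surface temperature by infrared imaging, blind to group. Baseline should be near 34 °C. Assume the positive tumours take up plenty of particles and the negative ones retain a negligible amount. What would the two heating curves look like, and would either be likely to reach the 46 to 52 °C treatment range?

The antigen-positive tumours will probably reach the treatment range, and the negative ones should stay below it. As a rough sketch, draw the positive curve rising steeply from 34 °C to the mid-40s at one minute, then bending towards about 50 °C at two minutes. Draw the negative curve as a shallow climb to roughly 37 to 41 °C.

Polydopamine absorbs well at 808 nm and converts that light efficiently into heat. The rise slows as conduction and blood flow carry more heat away. The exact endpoint depends on uptake and spot size, and heavily loaded tumours could exceed 52 °C.

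The laser does warm tissue by itself, which is why the negative curve isn't flat. However, it would need to add 12 °C to reach 46 °C. Water and haemoglobin absorb relatively weakly at this wavelength, and unpigmented nude mouse skin should gain only several degrees in two minutes. That background is also shared by both size-matched groups, so the gap between the curves, roughly 10 °C, reflects heating by the retained particles.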